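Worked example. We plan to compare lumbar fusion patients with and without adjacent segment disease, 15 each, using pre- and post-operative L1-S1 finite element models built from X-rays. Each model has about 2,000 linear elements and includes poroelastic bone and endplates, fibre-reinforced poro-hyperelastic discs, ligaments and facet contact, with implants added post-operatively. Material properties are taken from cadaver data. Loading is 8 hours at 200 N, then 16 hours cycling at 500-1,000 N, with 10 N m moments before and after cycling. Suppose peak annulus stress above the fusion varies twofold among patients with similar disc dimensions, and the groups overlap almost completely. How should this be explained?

Let's start with what peak annulus stress responds to. Every patient gets the same materials and loads, so the spread can only come from geometry, implants or the numerical solution. It contains no information about anyone's actual tissue quality or muscle forces.

Now we divide 2,000 elements among six vertebrae, five discs, endplates and ligaments. That leaves roughly 100 to 200 per disc, with only a few across the annulus wall and through its height. Linear elements this large can lock in bending or near-incompressible deformation, and they cannot resolve steep pore pressure gradients. Facet contact can also switch abruptly as a node crosses a coarse surface. We then report the maximum, the output most sensitive to one distorted element. A shared mesh template would cancel some bias, but fitting it to each spine distorts it differently. Errors of tens of percent in either direction are plausible, and roughly 30% low in one patient and 40% high in another already gives twofold.

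Could the spread be real? Similar discs can sit under different lordosis, fusion lengths and facet orientations, so some of it probably is, although X-rays define facets poorly. But suppose these patients had identical true stresses. We could still see wide scatter and overlapping groups. We could also see that if a modest group difference were buried in mesh error.

So we should treat the twofold spread as probably numerical in substantial part, and the overlap as inconclusive about adjacent segment disease. We should remesh several high-stress and low-stress patients, repeatedly halving the element size with hybrid or higher-order elements, until motion, disc pressure and annulus stress averaged over a fixed region change by less than about 5%. Then we check motions and pressures against cadaver measurements and rerun all 30. Only variation that survives refinement deserves an anatomical explanation.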